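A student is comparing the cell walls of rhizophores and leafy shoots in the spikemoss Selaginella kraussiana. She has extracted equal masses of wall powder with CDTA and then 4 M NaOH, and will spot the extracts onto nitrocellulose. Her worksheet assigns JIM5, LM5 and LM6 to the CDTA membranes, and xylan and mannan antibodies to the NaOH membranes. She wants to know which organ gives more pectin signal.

**1. How does a spot acquire its signal?**

A polymer must first leave the wall in that solvent, so intensity reflects extractability as well as abundance. CDTA releases pectin readily from most land plants, but spikemoss homogalacturonan, galactan and arabinan epitopes emerge mainly in NaOH. Her worksheet could make both organs look almost pectin-free.

**2. Where should the pectin antibodies go, given that alkali removes methyl esters?**

All of them belong on NaOH first, and on CDTA too if stocks allow. Although JIM5 prefers partially esterified homogalacturonan, it can still detect the polymer after 4 M NaOH. Results after alkali vary between labs, so she should add LM19, which recognizes unesterified homogalacturonan.

**3. How should she compare the organs?**

She should compare each antibody's signals using unsaturated spots representing equal starting wall mass. Because the evidence rests mostly on one spikemoss species, she should also calculate NaOH signal / (CDTA signal + NaOH signal) for each organ, dropping an extract only if it consistently contributes almost nothing. This share is not a mass fraction.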